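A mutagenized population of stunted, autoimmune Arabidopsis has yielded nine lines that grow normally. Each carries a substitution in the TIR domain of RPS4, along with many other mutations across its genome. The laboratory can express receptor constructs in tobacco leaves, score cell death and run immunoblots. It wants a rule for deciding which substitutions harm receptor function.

Begin with how the lines were selected. A suppressor need only push signaling below the level that stunts a plant at native expression, so it can retain some activity.

Agroinfiltration then supplies abundant receptor and partner. That abundance may offset a partial defect, or the complete complex may signal differently from the domain alone. Either way, death from the pair cannot establish that the TIR domain is sound.

It follows that the domain must also be tested unaided. Express each variant as GFP-tagged residues 1–250, beside wild-type fragment and GFP controls, and score after roughly three days. In parallel, test full-length versions with RRS1-SLH1 and separately with RRS1 plus AvrRps4. Because missing protein also prevents death, blot both forms before collapse.

The rule is therefore that impairment equals normal accumulation plus reproducibly reduced death in at least one format. Only activity in both makes a candidate passenger.

This reasoning does not exclude a fragment that is more sensitive than the plant. Check that possibility with a known neutral variant and crosses of the discordant lines.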